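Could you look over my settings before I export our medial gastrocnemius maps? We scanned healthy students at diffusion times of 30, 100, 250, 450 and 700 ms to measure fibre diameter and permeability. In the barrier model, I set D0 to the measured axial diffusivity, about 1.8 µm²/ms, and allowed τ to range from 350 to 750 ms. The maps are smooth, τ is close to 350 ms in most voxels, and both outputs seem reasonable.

That pile-up at 350 ms suggests D0 is too high, biasing diameters downward and permeability upward. Reasonable values offer no reassurance, as random parameters produce them too. Free all three parameters and fit each student's muscle-averaged radial curve. Find the cohort ratio of fitted D0 to axial diffusivity averaged over 100–700 ms, probably near 0.9. Remap using that ratio times each student's axial average, with τ bracketing the regional estimates, and recheck the pile-up. Export diameter for comparisons. Permeability equals √(D0/(4τ)), so at 1.6 µm²/ms your bounds already force 23–34 µm/s.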